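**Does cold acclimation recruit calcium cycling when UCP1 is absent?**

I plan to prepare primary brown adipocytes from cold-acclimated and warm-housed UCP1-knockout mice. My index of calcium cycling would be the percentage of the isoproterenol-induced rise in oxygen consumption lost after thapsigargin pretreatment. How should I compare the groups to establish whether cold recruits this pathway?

**Best answer:** Inject thapsigargin while recording, and calculate each group's response from two baselines. Measure the untreated rate, add drug or vehicle, follow it for an hour, and give isoproterenol. Subtract the untreated rate from the peak, then repeat using the last rate before isoproterenol.

Your index is vulnerable because, in primary UCP1-knockout brown adipocytes, an hour of 5 μM thapsigargin in high-glucose, albumin-containing medium increases resting respiration without reducing the peak. That alone produces a percentage "lost". Nothing guarantees the same shift after cold acclimation, and a larger one would pass for recruitment.

If only the post-drug calculation shrinks, the difference comes from the baseline. SERCA could still contribute, with its loss masked by respiration the drug adds. Use parallel FCCP wells to see whether the peak is at capacity, and exclude toxicity if it drops.

In both groups, also test SERCA2 knockdown (72 hours) and, separately, BAPTA-AM (20 μM, one hour), checking that each worked. Claim recruitment only if these also show greater dependence in cells from the cold-acclimated mice.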